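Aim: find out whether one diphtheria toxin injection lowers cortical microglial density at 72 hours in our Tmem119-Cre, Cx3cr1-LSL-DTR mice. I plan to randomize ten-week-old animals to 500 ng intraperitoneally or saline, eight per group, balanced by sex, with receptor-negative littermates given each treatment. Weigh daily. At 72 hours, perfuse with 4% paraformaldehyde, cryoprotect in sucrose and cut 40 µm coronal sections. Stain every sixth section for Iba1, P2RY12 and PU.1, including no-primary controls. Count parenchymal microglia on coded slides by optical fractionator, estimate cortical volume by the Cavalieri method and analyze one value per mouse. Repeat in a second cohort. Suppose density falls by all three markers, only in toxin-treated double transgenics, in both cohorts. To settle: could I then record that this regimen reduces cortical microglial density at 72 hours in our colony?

The main way to mistake a change in microglia for their loss is to rely on a marker that they can switch off. P2RY12 falls readily with activation, so it would be weak evidence alone. However, Iba1 usually persists or rises in activated cells, and PU.1 is a nuclear lineage factor whose detection does not depend on process shape. A decline in all three is hard to explain by surviving cells becoming invisible.

Toxin could also cause illness or tissue changes independently of the engineered receptor, but your toxin-treated, receptor-negative littermates test that directly, while saline-treated double transgenics cover effects of the genotype itself. Swelling after cell killing could dilute density only in the affected group. However, the optical fractionator estimates total number independently of volume, and the Cavalieri measurement supplies the denominator, so you will already be able to see which changed.

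Recombination outside microglia is another possibility. Requiring both Tmem119-driven recombination and Cx3cr1 expression narrows the susceptible population, although it may not exclude every other macrophage. That would matter if you attributed a behavioral effect specifically to microglia, but it does not undermine a direct count of them. Infiltrating monocytes could carry Iba1 and PU.1, and surviving microglia could begin repopulating by 72 hours. Both would tend to conceal depletion, so neither explains a fall. Likewise, poor toxin entry into the brain would be a concern after a negative result. Your time point may miss the lowest density, but you make no claim about maximal or lasting depletion.

I would go ahead as planned. Given the pattern you describe in both cohorts, the risk that staining changes, genotype or nonspecific toxicity produced a false reduction is low, and I am confident that the design supports your narrowly worded conclusion. You could record that a single 500 ng intraperitoneal injection reduces cortical microglial density at 72 hours in ten-week-old double transgenics in your colony.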